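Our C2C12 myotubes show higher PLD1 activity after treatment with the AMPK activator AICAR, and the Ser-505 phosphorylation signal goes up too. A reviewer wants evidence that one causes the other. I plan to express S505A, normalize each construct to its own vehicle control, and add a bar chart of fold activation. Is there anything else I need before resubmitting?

That chart could credit phosphorylation for an effect caused by breaking the enzyme. S505A reportedly has no basal lipase activity, so it could fail to respond whatever AICAR normally does. Normalizing to its own vehicle control would hide the defect, leaving you plotting endogenous activity.

Make S505Q instead. Glutamine cannot accept the phosphate either, but it leaves PLD1 working at rest. The alanine problem is thinly documented and unexplained, so include S505A in your first check if you already have it.

In vehicle-treated myotubes with equal construct expression, work out (mutant − empty vector)/(wild type − empty vector). You want about one, allowing for replicate spread, and a value around zero disqualifies the construct. If background swamps the signal, knock down native PLD1 and use resistant constructs.

With the mutant settled, add AICAR and plot absolute activity as well as fold activation. The persuasive outcome is an intact baseline and a missing increase, with AMPK still activated and PLD1 phosphorylation reduced. If the reviewer requests other, untested serines, prepare both substitutions and pick by resting activity rather than residue size.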